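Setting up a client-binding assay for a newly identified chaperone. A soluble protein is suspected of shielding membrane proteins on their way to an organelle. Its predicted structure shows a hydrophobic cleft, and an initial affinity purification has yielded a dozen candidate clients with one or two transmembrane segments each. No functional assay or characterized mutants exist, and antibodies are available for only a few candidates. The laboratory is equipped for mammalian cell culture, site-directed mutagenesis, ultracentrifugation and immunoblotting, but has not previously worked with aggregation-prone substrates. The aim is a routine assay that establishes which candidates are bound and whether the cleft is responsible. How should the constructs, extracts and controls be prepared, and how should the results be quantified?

Use co-immunoprecipitation from detergent-free cytosol, comparing wild-type and cleft-mutant chaperone.

1. Give the chaperone a FLAG tag and all candidates an HA tag, away from targeting signals. Make transmembrane deletions of the candidates that bind.
2. Design three cleft mutants, each replacing two or three exposed hydrophobic residues with aspartate or lysine, plus a surface mutant elsewhere. Make two of them opposite charges at the same positions. Keep those with normal expression and solubility.
3. Co-transfect HEK293T cells at modest levels and harvest at 24 hours. Include client without bait, and an unrelated FLAG protein.
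4. Break cells through a needle in cold 50 mM HEPES pH 7.4, 150 mM potassium acetate and 2 mM magnesium acetate with protease inhibitors. Spin at 100,000 g for 30 minutes. Never freeze extracts, as clients aggregate.
5. Bind to anti-FLAG beads for an hour, wash four times quickly without detergent, change tubes and elute with FLAG peptide.
6. Blot total, supernatant, pellet and eluate within the linear range. Divide background-subtracted client by recovered chaperone, then express it relative to wild type across three independent experiments. Report soluble client alongside, because lost shielding may also deplete the input.

Call cleft dependence when two well-behaved mutants lose binding and the surface mutant retains it. Check both charges before calling a client cleft-independent, since charged substitutions can change which segments bind. This happens in TRC40, though it may not in your protein. Pilot with two candidates, and confirm hits endogenously where antibodies exist. If complexes dissociate during washing, crosslink the cytosol with 0.25 mM DSP first.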